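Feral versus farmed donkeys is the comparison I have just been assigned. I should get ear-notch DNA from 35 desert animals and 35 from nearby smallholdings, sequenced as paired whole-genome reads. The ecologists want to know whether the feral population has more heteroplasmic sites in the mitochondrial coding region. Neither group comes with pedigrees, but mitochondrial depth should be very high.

Depth will not protect this comparison. Donkeys fall into two deep mitochondrial clades, and the same reads show far more mixed sites on the other clade's reference than on their own. If my populations contain different proportions of the clades, one shared reference will hand me a difference that I could wrongly attribute to feral life.

I can get maternal ancestry from the reads themselves. I will map to NC_001788, discard duplicates and quality-failed reads, and keep properly paired primary alignments with mapping quality above 30. With consensuses built at minimum base quality 20 and depth 5, a coding-region tree will tell me each animal's clade.

The reference must follow that assignment, wherever the donkey lives. Clade B stays on NC_001788, and Clade A gets remapped to MK982180 with the same settings. I expect much lower mixed counts and fewer missing positions in the remapped animals. Only then will I count sites with a minor-base frequency of at least 0.15 and compare the desert donkeys with the farmed ones.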